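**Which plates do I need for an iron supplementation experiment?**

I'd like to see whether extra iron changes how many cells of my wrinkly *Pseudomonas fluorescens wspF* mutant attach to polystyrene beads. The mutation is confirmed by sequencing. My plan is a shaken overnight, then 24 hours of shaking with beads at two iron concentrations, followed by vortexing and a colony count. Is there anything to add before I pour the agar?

**Best answer:** Plate the inoculum as well as each bead harvest, and tally smooth and wrinkly colonies separately on all of them. Even a sequenced wrinkly *wspF* culture can come out of this routine giving about a third smooth colonies, going by bench experience with one clone whose starting purity went unmeasured. A single total would count those as your wrinkly mutant, so a change in their numbers could pass for its response to iron. Report both wrinkly and total colony-forming units, and compare the iron concentrations using wrinkly units per bead.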